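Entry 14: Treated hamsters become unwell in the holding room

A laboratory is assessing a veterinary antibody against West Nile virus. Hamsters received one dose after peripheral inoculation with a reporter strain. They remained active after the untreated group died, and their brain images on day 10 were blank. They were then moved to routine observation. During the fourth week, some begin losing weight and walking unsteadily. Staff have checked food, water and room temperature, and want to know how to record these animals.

Likely cause: The original infection may have been slowed without being controlled. Virus can persist outside the brain and rebound two to three weeks after a single antibody dose, even in immunocompetent hosts. Neither a blank early image nor outlasting the untreated group establishes survival. This pattern is best known from lyssaviruses in mice, and experience varies between laboratories, so confirm it in your hamsters.

What to do:

1. Reopen the survival record and keep it open for months. This matters most, since deaths from such infections can occur more than two months after inoculation. Apply humane endpoints, test affected animals for virus, and count confirmed cases as treatment failures. Excluding them as husbandry losses would inflate efficacy.

2. Resume imaging of all animals, covering the inoculation site, spine and brain. Watch closely any animal with new or growing brain signal, which can appear days before illness.

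3. Sort outcomes by treatment day, including days before and after imaging first shows nervous system invasion. Expect earlier treatment to do better. There is only slight evidence that the order can reverse, but test each time against long-term survival.

4. Measure the antibody's half-life in hamsters and calculate the fraction remaining at onset as 0.5^(days since dosing/half-life). Do not dismiss relapse because antibody is still detectable. It can happen with roughly a third to half remaining.

5. In the next run, include treated animals lacking adaptive immunity, where a suitable line is available. If normal animals rebound at about the same time, their own response has probably failed to take over.

6. Compare an Fc-disabled antibody of equal neutralizing strength. Survival may depend heavily on effector functions, so a good titer alone predicts little.

7. Examine the remaining healthy animals by quantitative RT-PCR at the end. Low brain burdens escape imaging, and viral RNA can linger for months without signs.

Reporting: State the observation period beside every survival figure, and treat differences between small groups as provisional. Repeated dosing or added vaccination may change these patterns.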